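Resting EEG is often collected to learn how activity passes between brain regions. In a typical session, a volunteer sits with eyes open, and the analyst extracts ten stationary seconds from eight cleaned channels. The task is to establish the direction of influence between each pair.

Significance against phase-randomised surrogates does not validate a linear network. When even a few interactions are nonlinear, partial directed coherence (PDC) can certify false connections across the whole montage. Run partial mutual information on mixed embedding (PMIME) alongside it and compare edges. A much denser, conflicting PDC result is suspect throughout. However, EEG coupling may be frequency-specific, which can defeat PMIME, so disagreement cannot prove nonlinearity. Where both complications apply, leave the network unresolved. Published experience is uneven, so first try both measures on EEG-like simulations with known linear, quadratic and band-limited links.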